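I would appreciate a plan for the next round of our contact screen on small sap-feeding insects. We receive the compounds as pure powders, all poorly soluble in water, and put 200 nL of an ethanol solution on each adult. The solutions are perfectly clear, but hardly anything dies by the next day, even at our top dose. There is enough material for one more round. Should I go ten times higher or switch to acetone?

What stands out is that your droplets contain no surfactant. A clear solution shows that the compound dissolved, but says little about delivery through a waxy cuticle. Poor delivery can hide an order of magnitude in potency, so spend your remaining material on that question first.

1. Prepare ethanol containing 0.01% (v/v) Tween-80 by mixing one part of 1% stock with 99 parts ethanol.
2. Remake your existing doses entirely in this vehicle, and give it to the controls too.
3. Run the same doses in plain ethanol with a separate control. This matters because the benefit is documented for few compounds, and your species may respond differently.
4. Treat roughly ten chilled adults per dose in each of three cohorts, and score after 24 hours.
5. Require control mortality under 10%, and calculate (T − C)/(1 − C) from the treated and matching control proportions dead.

Killing confined to the Tween series means that formulation held you back. Acetone or higher doses become sensible if both series fail. State the vehicle beside any LD50.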